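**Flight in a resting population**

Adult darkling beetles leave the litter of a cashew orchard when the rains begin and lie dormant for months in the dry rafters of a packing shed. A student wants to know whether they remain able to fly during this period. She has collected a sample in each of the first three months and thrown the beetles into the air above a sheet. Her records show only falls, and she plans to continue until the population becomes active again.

These records cannot establish flightlessness. A dormant beetle with working wings may not respond at all to being thrown, so an entire population of capable fliers can appear grounded. The test must supply a reason to leave and make flight the way out. Beetles that shelter from rain can still flee wetness while dormant, even when they ignore food and light.

Stand an earthen tile in a plastic tray and add water until the tile is half covered. The exposed surface must be wet, surrounded by water and clear of the walls. The wetness prompts departure, while the water blocks escape on foot.

Begin with a pilot on dormant animals, tossing one group and placing another on the tile. Flight in either test demonstrates ability. Because no observation period is established, time the takeoffs and choose a cutoff well beyond the slowest. Thereafter, hold the cutoff, water level and time of day constant.

For each test, place about 20 randomly collected beetles on the tile and leave them alone. Score those that fly off as able to fly and those that stay as showing no flight. List any that enter the water separately. Neighbors may set one another off, so test singly when independent observations are needed. Repeat monthly until after arousal, reporting the number flying out of the number tested.

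If nothing flies, check the apparatus with active beetles when available and try another escape stimulus. Some diapausing beetles do lose their flight muscles, but that claim requires dissection.

Support for this method is qualitative and limited to one tropical species, which is why the pilot matters. It reveals takeoff rather than endurance, misses an unknown share of capable fliers, and may not suit species that tolerate wetness or readily cross water.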